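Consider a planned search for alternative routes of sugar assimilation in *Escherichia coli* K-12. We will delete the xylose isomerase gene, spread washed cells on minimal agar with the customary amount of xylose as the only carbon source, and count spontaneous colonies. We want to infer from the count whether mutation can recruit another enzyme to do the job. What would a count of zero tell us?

Let N cells be plated, with a fraction f already carrying a bypass mutation. Let D further divisions occur on the agar, each producing such a mutant with probability μ. If a mutant forms a visible colony with average probability p, then

expected colonies ≈ (Nf + μD) × p.

An unreachable bypass makes f and μ effectively zero. However, the count also approaches zero when p is tiny, or when Nf and μD are both small. Substrate concentration could affect D or p, so one blank condition cannot distinguish these cases.

Concentration does decide the outcome in *Bacillus subtilis* lacking glutamate synthase. About 10⁷ cells give no suppressors with 25 mM ammonium sulphate, whereas 134 mM plus 74 mM urea yields them. Which term changes is unproven, as is any such effect with *E. coli* or xylose.

More substrate is nevertheless the first thing to try. Plate equal inocula at the customary xylose concentration and at several times that level, verify that the wild type grows on both, and restreak any colonies. Report each count with its concentration and N, and complete the high-xylose selection before judging the bypass.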